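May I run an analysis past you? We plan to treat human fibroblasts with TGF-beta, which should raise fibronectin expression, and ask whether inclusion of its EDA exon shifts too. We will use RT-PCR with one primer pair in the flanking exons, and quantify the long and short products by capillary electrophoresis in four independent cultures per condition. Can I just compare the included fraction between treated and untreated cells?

Yes. A splicing change in an induced gene does deserve suspicion when it comes from human exon arrays processed with IterPLIER for genes and PLIER for exons. There, the exon and gene changes are estimated separately and fail to cancel, so most significant exons in induced genes are reported as skipped. Such data need re-summarizing with RMA.

You are measuring both isoforms in one reaction with the same primers. No array summary enters the calculation, and a rise in total fibronectin message scales both products together, dropping out of their ratio.

Follow normal practice. Choose a cycle number that keeps amplification short of the plateau, include controls without reverse transcriptase, and convert peak areas to molar amounts so that the longer product is not overcounted. For each culture, calculate

percent inclusion = 100 × long / (long + short).

Compare the conditions with cultures as the replicates, and report the difference with its confidence interval. Run the experiment as planned, and read a reproducible shift in either direction as a change in isoform proportions.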